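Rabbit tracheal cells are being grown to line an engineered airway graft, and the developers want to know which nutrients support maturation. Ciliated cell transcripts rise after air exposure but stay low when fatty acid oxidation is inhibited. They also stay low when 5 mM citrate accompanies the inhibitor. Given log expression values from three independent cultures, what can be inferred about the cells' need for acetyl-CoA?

Let mean log expression be V with vehicle, I with inhibitor and B with inhibitor plus citrate. The deficit is V − I, making the recovered share (B − I)/(V − I).

Now suppose citrate bypasses the inhibitor perfectly. The cells still experience citrate's other effects, so they should resemble cells given citrate alone, whose mean is S. Substituting S for B gives an approximate maximum of (S − I)/(V − I).

Expecting full recovery thus assumes S equals V. Yet 5 mM citrate or acetate can arrest airway differentiation at normal pH, conceivably by inhibiting fat oxidation through feedback. As S approaches I, even perfect acetyl-CoA delivery scores zero. Therefore measure S alongside the other groups, and seek a nonsuppressive dose before assaying metabolites.

A cytosolic shortage also predicts that blocking SLC25A1 or ATP citrate lyase alone will reduce ciliation, which can happen. Normal ciliation challenges that prediction only if depletion occurred, so first check histone acetylation and try knockdown or BMS-303141. Findings are sparse and inconsistent across labs, so test both effects in rabbit cells.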